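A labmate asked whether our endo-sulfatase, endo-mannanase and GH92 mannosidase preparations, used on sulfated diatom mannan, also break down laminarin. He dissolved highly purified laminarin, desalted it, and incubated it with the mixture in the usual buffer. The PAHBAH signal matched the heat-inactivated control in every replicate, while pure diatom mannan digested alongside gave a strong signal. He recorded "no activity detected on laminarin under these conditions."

His conclusion stands. A blank digest is suspect when the substrate is merely concentrated and desalted culture medium, where accompanying material can block these enzymes until anion exchange removes it. He used a purified glycan, so no exudate came along and an extra column is unnecessary. PAHBAH detects new reducing ends whether or not the sugars carry sulfate, and the mannan control shows that the enzymes and reagent worked. He can keep the entry as written and move on to his next substrate.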